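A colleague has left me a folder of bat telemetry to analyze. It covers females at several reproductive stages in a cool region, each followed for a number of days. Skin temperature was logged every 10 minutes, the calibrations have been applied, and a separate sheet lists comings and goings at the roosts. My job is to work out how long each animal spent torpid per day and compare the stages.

The usual move is to take the temperature just before emergence as normal and set a threshold a little beneath it. That assumes a bat about to fly has warm skin, which I can't count on in this climate. A cool reference drags the threshold down, and real torpor disappears from my totals. Switching to the mode won't save me, because days of cold put the commonest reading inside torpor. I'd expect the worst undercounts in early-spring and post-lactating females.

I'll work from the upper end of each animal's distribution instead. Using every valid reading from her entire tracking period, since some days may offer no warmth, I'll compute threshold = 80th percentile − 3°C.

What if she was warm only a tenth of the time? Then that percentile is cold too, as it needs upward of a fifth. I have to look at each trace with the percentile and threshold overlaid, and line up the thresholds by stage. Anything around 29°C or lower is a failure, as is a long cold run left unscored. Those animals stay in, with their durations marked "at least."

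The bookkeeping comes next. I'll cut days from last return to next departure, falling back on midnight to midnight for nights spent inside. Any day short by more than an hour of data goes. Runs of two or more readings below threshold become bouts, and I'll log their combined minutes and the lowest temperature for each day.

Neither the 80 nor the 3 has been validated physiologically, so I'll raise the percentile, vary the margin, and try leaving out the failures. I'll also ask whether daily lows rank the stages similarly. Those checks are unproven, and no percentile recovers warmth that was never recorded. With skin as much as 6°C off core, only simultaneous core or metabolic data could pin the boundary down better.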